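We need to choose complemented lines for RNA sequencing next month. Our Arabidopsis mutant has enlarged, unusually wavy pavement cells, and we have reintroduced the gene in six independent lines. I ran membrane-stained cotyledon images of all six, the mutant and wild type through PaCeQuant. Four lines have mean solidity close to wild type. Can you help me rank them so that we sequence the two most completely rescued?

Ranking that table could send a partly rescued line for sequencing. PaCeQuant may skip enlarged, wavy cells, which are exactly the ones that reveal incomplete rescue. The cells left over would look normal. How strongly this happens across setups is poorly established, so check your images first.

1. Display the outlines on the originals and count skipped or divided cells for every genotype.
2. Most importantly, resample blind and independently. In ImageJ, trace each complete, in-focus cell touching a field's diagonal. Include wild type and the mutant, with 60 to over 100 cells from 7 to over 20 plants per genotype in each of two or three replicates.
3. Get area, circularity (4π × area / perimeter²) and solidity (area / convex hull area).
4. Look for large, low-circularity cells absent from the automated distributions. Confirm by comparing found and skipped cells among your tracings, as diagonals catch big cells preferentially.
5. Estimate each line's difference from wild type by both methods, using plant averages. Rank on the tracings if the methods conflict or detection depends on shape.

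Sequence the two closest lines, calling them fully rescued only if their traced confidence intervals exclude a meaningful residual defect.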